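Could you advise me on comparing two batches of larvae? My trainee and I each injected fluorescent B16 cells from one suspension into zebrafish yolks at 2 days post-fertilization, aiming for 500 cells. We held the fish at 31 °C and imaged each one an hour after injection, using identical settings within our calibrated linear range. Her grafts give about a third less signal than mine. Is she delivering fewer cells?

Yes, she probably is. A weak yolk signal becomes ambiguous over days, when grafts may grow, dwindle, or rise and then crash. That course varies between labs and needs checking by daily imaging at two sites whenever growth is the question. Your images were taken at one hour, before appreciable division or rejection, so they reflect delivery.

Calculate tumor area × mean fluorescence for each larva, convert it to cell number with your calibration, and compare the batches' means and spreads. Then have her adjust her droplet volume to deliver 500 cells.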